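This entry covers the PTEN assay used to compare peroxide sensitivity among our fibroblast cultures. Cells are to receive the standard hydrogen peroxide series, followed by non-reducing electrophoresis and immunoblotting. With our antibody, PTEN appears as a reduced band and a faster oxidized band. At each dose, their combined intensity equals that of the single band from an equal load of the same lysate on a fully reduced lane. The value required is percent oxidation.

Use the ordinary band ratio for this assay. That ratio underestimates oxidation when the oxidized form is poorly detected, as happens with one PTEN monoclonal in rat aortic smooth muscle cells given S-nitrosocysteine. The sign is a band sum below the DTT-restored signal. Here the sum equals the fully reduced signal at every dose, so both forms are accounted for.

1. Load equal amounts of protein and include untreated cells, because they show the starting level of oxidation.
2. Image without saturating either band, because a clipped signal distorts the proportion.
3. Subtract local background from both bands, since background would inflate a faint band disproportionately.
4. Calculate 100 × oxidized/(oxidized + reduced) within each lane. The denominator represents all the PTEN, so small loading differences cancel.
5. Record the antibody, cell type and oxidant, because the agreement applies to this combination and needs checking if it changes.

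Report the result of step 4 as percent oxidized PTEN, and compare the cultures on that basis.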